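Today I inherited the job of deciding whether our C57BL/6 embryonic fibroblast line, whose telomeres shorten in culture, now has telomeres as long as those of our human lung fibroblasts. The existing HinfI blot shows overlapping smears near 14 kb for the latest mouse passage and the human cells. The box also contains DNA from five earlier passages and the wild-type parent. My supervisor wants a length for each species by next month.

I should estimate the mouse subtelomeric contribution and subtract it before comparing anything. Restriction sites are scarce beside mouse telomeres, so about 10 kb of each fragment isn't repeat at all, whereas human fragments carry only a few extra kilobases. Those overlapping smears could hide a twofold difference or more.

The box gives me a calibration series. I'll digest all seven mouse samples, quantify afterward by fluorometry, and load them equally on one pulsed-field gel. The late passages also go on a constant-field 0.7% gel so I don't miss small fragments. After denaturing, probing and subtracting background, I'll get each lane's signal, I = ΣOD, and mean, M = ΣOD/Σ(OD/L), from intensities OD at lengths L. Fitting M = S + kI within each gel gives S, the fragment length with no repeats left.

I'll report M − S with its uncertainty beside raw M. The human cells need their own offset or sequencing. Mixed-slide quantitative FISH will check the comparison, and if my remainder is comparable to the intercept's error, I'll switch to nanopore reads.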